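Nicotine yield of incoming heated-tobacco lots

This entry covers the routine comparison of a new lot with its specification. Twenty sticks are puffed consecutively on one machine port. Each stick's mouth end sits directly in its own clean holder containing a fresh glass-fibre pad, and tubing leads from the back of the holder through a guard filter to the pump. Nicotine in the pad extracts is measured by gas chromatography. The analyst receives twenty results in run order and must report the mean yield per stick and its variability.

Use all twenty valid results. Run order becomes a concern when nicotine must travel through shared tubing and a filter to an online analyser. There, accumulating deposits can absorb it, so later sticks read low and late, and only the earliest sticks on a clean path may be reliable. Here, nicotine is caught at the mouth end on a fresh pad. The shared tubing lies downstream and cannot take nicotine from the sample, so the ordinary average is appropriate.

1. Check for leaks and verify puff volume with a pad in place, because yield depends on the puff actually drawn.

2. Charge and clean the heating device as its maker directs, and use the same puffing regime throughout. This keeps operating differences from being mistaken for variation in the lot.

3. After each stick, transfer its pad to a labelled vial. Wipe the inside of the holder with clean pad material and add the wipe, since deposits there belong to that stick's yield.

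4. Extract with a known volume of solvent containing internal standard, which corrects for injection differences. Treat an air-puffed pad identically to reveal contamination.

5. Analyse the extracts with calibration standards spanning the expected range. Intersperse check standards to confirm that the chromatograph's response holds.

6. Calculate yield as Y = (C − B) × V, where C and B are the sample and blank concentrations in mg/mL and V is the extract volume in mL. Each pad represents one stick, so the result is in milligrams per stick.

7. Exclude a result only for a documented fault, such as a leak or an interrupted heating cycle. Early and late sticks were collected alike and deserve equal weight.

8. Report the mean, standard deviation, number of sticks and puffing regime, so that the lot can be compared fairly with its specification.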